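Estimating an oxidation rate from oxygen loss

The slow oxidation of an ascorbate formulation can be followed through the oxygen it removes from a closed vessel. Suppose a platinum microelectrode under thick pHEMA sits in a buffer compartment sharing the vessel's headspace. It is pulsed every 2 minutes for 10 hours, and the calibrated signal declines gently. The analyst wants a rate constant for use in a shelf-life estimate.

The rate constant is trustworthy only if sensitivity stays constant. Repeated pulsing can raise this electrode's current magnitude, offsetting a real decline and making the formulation appear too stable. At approximately 0.1% per pulse, the schedule above adds about 30%. Waiting for oxygen to diffuse back is therefore an insufficient basis for timing.

Instead, restrict the total pulses by requiring an interval of at least kT/E. For a gain k of 0.1% per pulse, a duration T of 600 minutes and a drift tolerance E of 2%, this is 30 minutes. Hourly sampling is safer still.

Because this scaling is tentative, test both intervals for 10 hours on separate groups of three or more electrodes, in protein-free buffer with oxygen and temperature held level. Regress each pulse's mean magnitude over its final 5 seconds against time, giving k = 100 × slope × interval / initial magnitude.

Extend the interval if necessary, then repeat the oxidation between two air calibrations. Correcting the original record with a common factor is unreliable, since individual electrodes drift differently.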